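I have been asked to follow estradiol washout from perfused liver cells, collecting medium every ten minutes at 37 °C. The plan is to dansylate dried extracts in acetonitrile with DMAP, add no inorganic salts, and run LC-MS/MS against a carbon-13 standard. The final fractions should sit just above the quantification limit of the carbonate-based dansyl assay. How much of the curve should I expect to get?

I notice that the limit belongs to one recipe and my samples will go through another. Two additives can both make a reaction go without making equal amounts of product. Dividing by a standard that shares the shortfall restores the right concentration, but gives back no signal.

For estradiol and dansyl chloride, the little evidence available puts DMAP at about 70% of carbonate. If noise stays the same, my limit rises about 1.4-fold. I would get a convincing early curve and probably lose the tail, where any slow release would show. Pyridine-3-sulfonyl chloride would be no escape, since DMAP manages only about 40% there.

So I will use quinuclidine, which equals the buffer with both reagents. Its greater basicity may be why, though that is unproven. I will add the free base in acetonitrile, in more than enough to take up the HCl, and start at 60 °C for 15 minutes. After varying base and time until the signal levels off, I will check raw areas against equal spikes reacted in carbonate, both sets desalted alike. I want close to 100% before collecting fractions.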